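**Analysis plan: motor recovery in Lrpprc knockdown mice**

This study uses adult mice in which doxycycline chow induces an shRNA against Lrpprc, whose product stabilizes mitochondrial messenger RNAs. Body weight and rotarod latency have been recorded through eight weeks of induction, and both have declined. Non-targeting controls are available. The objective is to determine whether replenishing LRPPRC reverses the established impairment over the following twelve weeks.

The primary analysis will compare final weight and latency, adjusted for baseline, between mice randomized to shRNA-resistant Lrpprc AAV or empty vector, both on unchanged doxycycline. Dosing will target near-normal protein levels.

A withdrawal arm will be secondary. Withdrawal also removes a mitochondrial translation inhibitor that may preferentially harm deficient mice, so neither non-targeting controls nor a genotype × withdrawal term can attribute recovery to LRPPRC.

Because evidence for this sensitivity is limited and conflicting across laboratories, we will also test doxycycline in mice depleted of LRPPRC by conditional deletion.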